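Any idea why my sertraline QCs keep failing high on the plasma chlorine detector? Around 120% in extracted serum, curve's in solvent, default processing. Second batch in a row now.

Most likely the serum extract is reading high against your solvent curve, but a stock mismatch could look the same. Before the next batch, inject a blank serum extract, a blank extract spiked afterwards with calibrator stock, and both stocks diluted identically in solvent.

1. If only the spiked extract is high, it is matrix enhancement or overcorrection. Compare raw areas, because if the default processing divides by a reagent ion or internal standard, a dip in that signal can inflate the result. With a chloride-selective reagent metal such as lead, phosphorus depletes the reagent ions more than the chlorine signal, probably because the lead phosphate ion formed still ionises HCl. Co-eluting phospholipids could do this, so if the reagent ions dip under sertraline and raw areas recover near 100%, turn that normalisation off and confirm with serum spikes. If raw areas are high too, calibrate in extracted serum and match the final solvent.
2. If the blank has signal under sertraline, you have chlorine background, probably from serum chloride or carryover. This hits the low QC hardest. Divert the solvent front, retain sertraline longer or add an SPE wash, and check where the automatic integration draws the baseline.
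3. If the stocks disagree, remake them and check the salt correction. Treating sertraline hydrochloride as free base in the calibrators alone makes QCs read about 12% high.
4. If all three checks pass, look at the extraction volumes. Evaporation or a wrong reconstitution factor raises every level by the same percentage.

If time is short, run a serum curve extracted alongside the QCs, with a chlorinated internal standard that separates from sertraline. That covers most matrix and volume effects. Hold the results from both failed batches until the QCs pass.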